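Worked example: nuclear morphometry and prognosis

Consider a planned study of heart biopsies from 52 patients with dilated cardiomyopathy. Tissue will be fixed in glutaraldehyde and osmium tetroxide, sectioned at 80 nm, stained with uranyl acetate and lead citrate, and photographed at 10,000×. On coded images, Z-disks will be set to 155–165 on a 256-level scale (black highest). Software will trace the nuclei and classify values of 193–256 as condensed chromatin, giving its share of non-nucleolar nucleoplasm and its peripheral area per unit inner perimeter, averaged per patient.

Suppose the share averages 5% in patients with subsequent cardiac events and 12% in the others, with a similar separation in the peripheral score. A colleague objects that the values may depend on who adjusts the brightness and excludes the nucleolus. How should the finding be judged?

Let's follow the chromatin from heart to number. Fixation holds it in place, dehydration shrinks it somewhat, and sectioning leaves nearly all of each nucleus behind. Staining turns what remains into darkness, and the threshold discards anything paler than 193. We therefore measure densely stained area, and chromatin that loosens drops out of the count without any DNA being lost. These steps are the same for all patients, and the Z-disk reference offsets much of the variation in thickness and staining.

Now we reach the analyst. The permitted brightness window is ten levels wide, putting the threshold 28 to 38 levels above the Z-disk. That latitude moves borderline pixels and could noticeably change one nucleus's score. But the images are coded, so we have no reason for the settings to follow outcome. To produce 5% against 12%, they would have to favour one group consistently enough to more than double its score. Unrelated variation mainly adds scatter and weakens the association.

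Next, any nucleolus left inside the mask gets counted as chromatin. That could inflate the overall share, but nucleoli mostly lie away from the rim, and our peripheral score separates the groups too. The two scores share a threshold, so their agreement answers the nucleolus objection, while coding answers the brightness one.

We should accept the finding as a credible association between less condensed chromatin and later cardiac events. Analyst variation is an unlikely explanation. Rescoring by a second reader would matter for setting a transferable cutoff, while causation and independent predictive value remain unestablished.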